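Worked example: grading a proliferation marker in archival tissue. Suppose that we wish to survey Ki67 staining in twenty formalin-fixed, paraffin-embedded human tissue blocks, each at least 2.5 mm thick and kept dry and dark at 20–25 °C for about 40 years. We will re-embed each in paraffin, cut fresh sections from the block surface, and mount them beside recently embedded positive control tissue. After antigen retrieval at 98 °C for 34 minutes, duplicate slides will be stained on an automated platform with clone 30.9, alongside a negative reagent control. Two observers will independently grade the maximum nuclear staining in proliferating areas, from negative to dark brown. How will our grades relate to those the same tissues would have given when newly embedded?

I first need to ask whether forty years in paraffin leaves the Ki67 epitope as it was. Dry, dark storage preserves morphology well, and blocks keep their antigens far better than cut slides. Still, oxidation and residual moisture act slowly at room temperature, and Ki67 is among the nuclear antigens sensitive to storage. Because the score is intensity, a partial loss is enough to turn dark brown into moderate or weak staining. Grading the strongest nuclei offers some protection, but I doubt it covers four decades.

Then I consider where the sections come from. They are freshly cut, but from the surface, which has been closest to air and humidity throughout storage, particularly if the blocks were previously faced. Re-embedding replaces the wax without repairing that tissue. A thickness of 2.5 mm means better-preserved material may lie underneath, but this plan does not reach it. Retrieval for 34 minutes may be ample for recent tissue while unmasking old tissue incompletely, and it cannot restore destroyed epitopes.

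Would the controls warn me? The recent positive tissue shows that the run worked, and the negative reagent control shows that background is low. Neither tests antigen survival, so both could look perfect while the observers agree on an artificially low grade. Normally proliferating cells within the old tissue, such as crypts or germinal centres, would be more informative.

I expect the grades to be systematically lower than they would have been originally, by an amount that varies between blocks, with many still positive but some weak or falsely negative. I would pilot sections roughly 0.5 to 1 mm deeper, where tissue can be spared, and compare longer retrieval, around an hour. Even with that improvement, I would treat the grades as lower bounds and regard a negative without an internal positive as uninterpretable.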